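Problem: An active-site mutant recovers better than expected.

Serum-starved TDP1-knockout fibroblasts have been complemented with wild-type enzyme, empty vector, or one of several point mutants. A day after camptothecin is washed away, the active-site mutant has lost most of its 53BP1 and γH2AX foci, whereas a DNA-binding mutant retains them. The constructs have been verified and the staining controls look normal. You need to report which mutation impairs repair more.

Possible cause: The mutant may have lost its foci without rejoining its DNA. Since the markers share a pathway, they can miss the same breaks.

Action: Put every line through a neutral comet assay, especially the apparently recovered mutant. Match the imaging dose and times. Rank on the 24-hour mean tail moment above vehicle over at least three independent repeats, counting apoptotic cells apart. Include empty vector, since inactive protein may obstruct backup repair. If tails persist without foci, confirm by premature chromosome condensation and report breaks that the staining missed.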